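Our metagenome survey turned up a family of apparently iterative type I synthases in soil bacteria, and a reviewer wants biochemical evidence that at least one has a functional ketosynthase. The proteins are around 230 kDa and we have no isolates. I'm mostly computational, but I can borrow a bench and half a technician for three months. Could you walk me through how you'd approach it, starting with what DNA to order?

Order the KS-AT didomain and the separate ACP from each of four to six family members, plus E. coli ACP (acpP) as a second carrier. These fragments usually express more readily than a 230 kDa protein, and a single condensation on either ACP, seen by mass spectrometry, should answer the reviewer.

Choose diverse candidates from well-supported assemblies, with an intact KS Cys-His-His triad and the AT and ACP serines. Use AlphaFold to place cuts in flexible linkers, retaining the structured linker after the AT. Buy them codon-optimised for E. coli and already cloned into His-tagged pET vectors. Also obtain strain BAP1 or an Sfp plasmid to give the ACP its essential phosphopantetheine arm, and book LC-MS time now.

- In month one, get the DNA and screen for soluble expression with 0.2 mM IPTG overnight at 18 °C. Order KS cysteine-to-alanine mutants of the best two immediately.
- In month two, purify by nickel affinity and gel filtration, and confirm each ACP's arm by its 340 Da mass gain. Mix 5 µM KS-AT, 50 µM ACP and 200 µM each of malonyl-CoA and starter in 100 mM phosphate pH 7 with 0.5 mM TCEP. Try acetyl-, butyryl- and hexanoyl-CoA as starters. Quench with 1% formic acid after 5 and 60 minutes at room temperature.
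- In month three, run triplicates alongside the mutant and a control without extender. Repeat with fully carbon-13-labelled malonyl groups, which add 2 Da per extension.

Test the two carriers side by side from the first assay, checking that each loads. An excised ACP can load normally yet give no product with an active KS. The naturally free-standing E. coli carrier may not suit your family, but it is a cheap precaution against that false negative.

Ask the facility for intact-protein analysis with phosphopantetheine ejection, which measures the attached chain precisely. Avoid DTT and overnight digestion, since both strip off the product. Loading alone does not demonstrate KS activity, so your key figure is an extended, labelled product that disappears with the mutant.

If malonyl will not load, try methylmalonyl-CoA, or bypass the AT by loading unmodified ACP using Sfp and malonyl-CoA. Check by LC-MS that the starter reaches the KS, and if not, preload it onto ACP the same way. If neither carrier gives product, the KS fragment may be at fault, so try the full-length protein. If everything is insoluble, try MBP fusions or a close homologue from a cultured organism. Keep "apparently iterative" in the manuscript, because one extension does not establish iteration.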